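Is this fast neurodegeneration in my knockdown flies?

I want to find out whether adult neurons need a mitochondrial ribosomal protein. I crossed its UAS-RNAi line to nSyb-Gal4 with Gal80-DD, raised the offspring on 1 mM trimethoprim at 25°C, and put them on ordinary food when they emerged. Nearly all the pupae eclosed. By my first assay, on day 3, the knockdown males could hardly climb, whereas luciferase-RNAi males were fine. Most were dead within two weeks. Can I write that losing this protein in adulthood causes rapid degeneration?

You cannot tell yet, because your flies may have emerged sick. At 25°C, trimethoprim-stabilized Gal80-DD leaves a good deal of nSyb-Gal4 activity, so the hairpin can damage developing neurons. Impaired animals can still get out of the pupal case, which makes good eclosion weak reassurance.

The important change is to **keep the trimethoprim and rear at 18°C**. Cooling probably brings Gal4 output down to a level the repressor can handle. Neither measure is as effective alone.

1. Cool molten food to 50°C and vortex in solid trimethoprim at 0.29 g/L, which gives 1 mM. Keep it covered at 4°C and use it within a week.
2. Set both your knockdown and luciferase crosses on it at 18°C. Leave the offspring there through pupation, allowing about three weeks.
3. Transfer newly emerged adults to drug-free food at 25°C.
4. Test climbing on day 1 and weekly afterward, with at least five groups of 10–15 males per genotype. A deficit on day 1 points to leak.
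5. Score a cellular consequence of your RNAi, such as abnormal mitochondrial shape, in larvae reared at each temperature with and without drug. Then score day-1 and older adults. A hairpin can do harm even when a protein reporter is invisible.
6. Immunostain a reporter on days 1 and 7 to verify induction. Don't use whole-head qPCR to rule out leak, since non-neuronal RNA dilutes the change.

If the flies start out like controls and then deteriorate, you have support for adult degeneration, though it may take weeks.

This approach has been characterized with very few lines, so pilot yours. Mild early defects can remain, and "strongly reduced" is the fair description of developmental knockdown. The temperature shift also complicates circadian or thermal follow-ups, while the antibiotic complicates microbiome or immune ones.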